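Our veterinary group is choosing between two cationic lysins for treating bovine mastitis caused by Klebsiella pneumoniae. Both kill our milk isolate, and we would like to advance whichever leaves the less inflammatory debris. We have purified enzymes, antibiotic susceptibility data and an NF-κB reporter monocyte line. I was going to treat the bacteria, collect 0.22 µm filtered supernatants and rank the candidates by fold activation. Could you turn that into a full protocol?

A quick ranking of filtrates could favor whichever lysin's debris is more easily caught by the membrane. Filtration can remove the entire response, possibly because lysins aggregate inflammatory bacterial components. Rank your candidates on unfiltered material that you have shown to be sterile.

1. Wash the bacteria into endotoxin-free buffer. For each enzyme, pilot a dose and exposure that leave no colonies, using the same bacterial density.
2. Set aside whole lysate, as aggregates may also pellet. Centrifuge the remainder and note the settings. Five minutes at 6,000 × g is a sensible, unvalidated start.
3. Reserve most of the supernatant as it is, and put a matched portion through a 0.22 µm filter.
4. Plate 100 µL of every fraction with residual lysin neutralized, and incubate at 37°C at least overnight. Require zero colonies, which means fewer than about 10 CFU/mL. Otherwise, treat harder or start with fewer bacteria.
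5. Resuspend the fractions and add 20 µL to about 50,000 monocytes in 180 µL, testing several dilutions in triplicate. Incubate for 20 hours with antibiotics active against your isolate.
6. Run buffer, each lysin alone, known agonists and untreated culture filtrate. That filtrate can be strongly active even when filtration strips your lysates. To look for masking, add sonicated bacteria with and without lysin, provided they also plate clean.
7. Check monocyte viability, because a toxic preparation can look mild.
8. Divide each signal by the vehicle signal. Where readings are in the linear range and the unfiltered response is clearly above baseline, the share lost is (unfiltered fold − filtered fold) / (unfiltered fold − 1). Compare whole lysate with supernatant likewise.

If either step costs activity, compare both candidates using the less processed fraction. Should survivors make filtering unavoidable, state that total activity may be underestimated. The evidence is limited to one lysin with another species, and aggregate trapping remains a hypothesis, so determine the loss for both enzymes.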